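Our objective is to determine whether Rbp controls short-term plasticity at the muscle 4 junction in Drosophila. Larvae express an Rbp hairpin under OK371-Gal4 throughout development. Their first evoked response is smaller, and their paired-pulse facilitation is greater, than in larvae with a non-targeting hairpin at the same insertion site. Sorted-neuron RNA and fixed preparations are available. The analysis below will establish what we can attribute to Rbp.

The primary molecular endpoints will be unc-13, cac and Rim alongside Rbp. Sustained Rbp silencing can reduce all three, and Unc-13A protein can end up nearly as low as under its own hairpin. Because these losses could also alter facilitation, confirming Rbp loss and clearing predicted off-targets cannot establish a single-gene effect.

Relative expression will be E^(control Ct − knockdown Ct), with E the per-cycle amplification factor, divided by the geometric mean of the corresponding αTub84B and EF1α values. Biological replication will be sufficient to resolve a 30–50% reduction, and an unc-13 knockdown will provide a benchmark.

Only partners whose confidence intervals exclude meaningful loss will be classed as intact. Reduced partners will be immunostained, with intensity summed per Brp-defined active zone.

Any confirmed loss will make this a combined perturbation in our report. Since the cause and functional weight of such losses remain unproven, we will use a second, non-overlapping hairpin to test specificity, and repeat the paired-pulse recordings with the partner restored.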